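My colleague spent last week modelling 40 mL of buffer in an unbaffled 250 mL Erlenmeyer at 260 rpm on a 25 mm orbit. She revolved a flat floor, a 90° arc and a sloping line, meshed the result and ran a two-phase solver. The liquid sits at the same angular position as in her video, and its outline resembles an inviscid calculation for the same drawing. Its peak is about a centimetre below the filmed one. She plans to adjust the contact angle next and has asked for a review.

Rebuild the profile so that the arc runs tangentially into the sloping wall, and leave the contact angle alone. With maximum inner radius R, corner radius r and wall angle α from vertical, the arc should sweep 90° + α. The straight section then starts at height r(1 + sin α) and radius R − r(1 − cos α).

Stopping at 90° leaves a crease that the glass does not have. It displaces the wall by less than a millimetre, but can cost a centimetre or more across the crest and tail, probably by disturbing the passing flow. Modest changes in contact angle or surface tension will not recover that, and the thin aqueous film need not be resolved.

Neither of her checks clears the drawing. Angular position can look right despite the crease, and the inviscid calculation contains the same defect.

She should inspect the present tail for a shoulder at junction height, then rerun with only the wall changed. Expect any such shoulder to fade and the peak to match or sit up to 3 mm low. Evidence on the size of this error is limited, so the rerun is also her test of the diagnosis.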